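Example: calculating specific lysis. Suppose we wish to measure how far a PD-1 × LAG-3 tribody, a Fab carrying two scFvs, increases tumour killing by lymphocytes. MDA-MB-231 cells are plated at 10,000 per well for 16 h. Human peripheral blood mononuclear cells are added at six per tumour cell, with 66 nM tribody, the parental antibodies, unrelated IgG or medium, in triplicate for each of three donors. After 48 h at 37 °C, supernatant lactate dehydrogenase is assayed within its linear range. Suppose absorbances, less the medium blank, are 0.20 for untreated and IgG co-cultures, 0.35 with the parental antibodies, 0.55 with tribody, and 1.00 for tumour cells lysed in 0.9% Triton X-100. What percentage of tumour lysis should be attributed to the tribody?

Since LDH doesn't reveal which cell released it, it helps to follow both populations through the well. A lymphocyte arrives somewhat stressed from isolation, settles onto foreign tumour cells and, if activated, raises PD-1 and LAG-3 over the following hours. The tribody then binds and relieves inhibition. Could it kill that lymphocyte instead? It has no Fc to recruit complement or NK cells and no CD3 arm to redirect killing, so there is no obvious route beyond some extra activation-induced death.

That death would have to be extensive. You have 60,000 mononuclear cells, but each holds roughly a tenth as much LDH as a large carcinoma cell, so lysing them all might give around 0.6. Explaining your 0.35 increase would require more than half to die, when only a minority will carry much of either target. Their ordinary background death is already included in the 0.20 control.

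The tumour cell, meanwhile, attaches overnight and keeps growing until it is attacked, then releases LDH that persists reasonably well in the medium. Your Triton wells should therefore be lysed at the final time point, as is usual. Growth and some enzyme decay make the percentage an operational measure, but are unlikely to overturn this large difference.

The conventional calculation using your untreated baseline is (0.55 − 0.20)/(1.00 − 0.20), or about 44% specific lysis attributable to the tribody. The parental antibodies give about 19%, so the tribody adds about 25 percentage points over them. Strictly, only the tumour's own spontaneous release belongs in the denominator's subtraction, so if all the background came from lymphocytes, the tribody figure would fall to 35%. I would report about 44% with the formula stated, and read it as predominantly real tumour killing.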